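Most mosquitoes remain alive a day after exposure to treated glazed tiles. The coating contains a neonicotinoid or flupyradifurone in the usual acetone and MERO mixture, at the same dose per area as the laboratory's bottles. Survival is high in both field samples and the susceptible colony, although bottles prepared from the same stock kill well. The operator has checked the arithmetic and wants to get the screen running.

The likely cause is the change of format. Insecticides that require MERO can be around 10–200 times less potent on tiles, although those applied in plain acetone transfer reasonably well by area. The reason is unknown, and neither glass tiles nor a dispersant should be expected to cure it. Do not classify the field samples from this run.

1. Choose the adjuvant level before adjusting the dose. Begin with 2000 ppm MERO in acetone, verify that the species tolerates it without insecticide, and use it for every dilution. Going from 800 to 2000 ppm can strengthen clothianidin by tens of times on tiles, against a few times in bottles. Even then, expect the bottle dose to be too low.
2. Express each coating in mg/m² by multiplying concentration in mg/ml by volume in ml and dividing by area in m². For 1.125 ml on a 15 × 15 cm tile, multiply the concentration by 50.
3. Search widely with the susceptible colony, descending fivefold from 500 to about 0.006 mg/m². Allow one hour of drying and 30 minutes of contact, then count deaths at 24 hours. With clothianidin at 2000 ppm MERO, look for half to die somewhere near 1 mg/m². That guide rests on little evidence, so let your own curve decide.
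4. Insert extra doses between low and high kill. Repeat with independently coated batches to make sure mortality consistently approaches 100%.
5. Estimate the LC99.9, the dose killing 99.9%, and double it for a provisional discriminating dose. For the tile and volume above, divide by 50 to get mg/ml. Leave MERO, volume and timings unchanged from then on.
6. Resume screening with susceptible controls and standard bottles alongside. If reference mosquitoes survive again, suspect the assay. Applying insecticide directly to the insects bypasses the surface and helps separate poor delivery from resistance.

Formal resistance reports still require standard assays because no tile dose has been validated.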